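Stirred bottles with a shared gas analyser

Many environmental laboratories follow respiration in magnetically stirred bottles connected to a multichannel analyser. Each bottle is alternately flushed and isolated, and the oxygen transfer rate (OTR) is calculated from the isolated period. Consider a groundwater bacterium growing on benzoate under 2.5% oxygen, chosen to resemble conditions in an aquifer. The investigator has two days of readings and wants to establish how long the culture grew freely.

Under such lean gas, OTR should be expected to bend gradually into its plateau. Reading off the start of the plateau works in air, but here it can overstate free growth by hours.

Transfer obeys OTR = kLa × (C* − C), with transfer coefficient kLa, dissolved oxygen C, and a saturation concentration C* proportional to headspace oxygen. That small reserve is drawn down during isolation and falls across cycles as respiration increases. The driving force is therefore not constant.

Estimate the fractional loss per isolation as OTR × liquid volume × isolation time × RT / (oxygen partial pressure × gas volume), counting any connected tubing. Examine the raw trace for drift as well, because small dips do not guarantee a corner. Then plot ln(OTR) against time, fit only the linear region, and take its end as the end of free growth.

Depletion is an unproven cause of rounding, and oxygen affinity may share responsibility. To check for transfer limitation in a particular apparatus, increase the fill, which should bring earlier slowing and a lower plateau.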